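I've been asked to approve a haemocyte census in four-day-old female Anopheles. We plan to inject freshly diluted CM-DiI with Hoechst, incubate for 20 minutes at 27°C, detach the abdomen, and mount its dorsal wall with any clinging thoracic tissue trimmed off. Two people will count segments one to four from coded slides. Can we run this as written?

Observer bias is the usual objection, but coded slides take care of that.

What makes me pause is that we label a whole animal and then tear tissue right beside a place we want to count. A label that is selective in an undamaged body need not stay so once neighbouring cells are broken. If they take it up, the targets lose the dark background that made them visible.

Our clinging tissue is flight muscle, and its disrupted fibres do incorporate CM-DiI. Their glow would hide haemocytes in segment one. Both counters would miss the same cells, agree nicely, and report the front of the abdomen as emptier than it is.

So segment one must be counted before anything is cut, since more haemocytes can be identified there in the intact mosquito. I'll keep the injection puncture small and away from that region. After the incubation, we'll chill each female and restrain her dorsal side up, with the wings aside and no pressure on the thorax. We'll count promptly through the cuticle, within fixed boundaries, confirming nuclei where visible. To keep the four segments comparable, we'll count them all that way, and dissect only afterwards.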